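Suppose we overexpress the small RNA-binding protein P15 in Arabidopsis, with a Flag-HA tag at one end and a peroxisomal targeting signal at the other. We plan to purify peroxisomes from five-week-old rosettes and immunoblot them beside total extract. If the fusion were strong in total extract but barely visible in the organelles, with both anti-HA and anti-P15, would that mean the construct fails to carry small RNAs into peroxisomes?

It would not. Start from what each measurement records. The total extract band counts fusion anywhere in the cell. The peroxisomal band counts only fusion present in the organelles when they are collected. Neither measures RNA delivered, and tagged P15 can deliver its cargo while giving exactly this pattern with either antibody. Possibly little protein enters, or the tag promotes its degradation or export.

It follows that delivery must be measured through the RNA. Since RNA could also stick to organelles, you need a comparison that differs only in targeting, so purify peroxisomes in parallel from lines with and without the signal. Since unequal recovery could mimic delivery, check for similar amounts of hydroxypyruvate reductase. Since a line cannot deliver what it lacks, probe for a known cargo present in total RNA from both. Since the fusion may be scarce, load more protein for it than for the marker, guided by a loading series.

Keep the line if cargo reaches the fraction only with the signal. If neither cargo nor protein is detectable, treat import as unproven.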